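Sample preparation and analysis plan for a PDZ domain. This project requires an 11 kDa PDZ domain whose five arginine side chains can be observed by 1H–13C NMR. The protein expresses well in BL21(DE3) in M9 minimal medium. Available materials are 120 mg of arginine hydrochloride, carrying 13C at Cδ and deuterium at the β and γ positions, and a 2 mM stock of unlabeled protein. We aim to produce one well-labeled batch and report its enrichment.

Dose. We will fix the concentration at 100 mg/L of free arginine. Allowing a factor of 1.2 for the hydrochloride, our stock supports one liter. Any shortage will be met by cutting volume, and 80 mg/L is our lower limit. Any replacement supplied as trifluoroacetate will first be converted to the free amino acid by cation exchange with dilute ammonia elution.

Rationale. Summing the demands of growth and expression suggests 30–50 mg/L, which is too little even though arginine suppresses its own production. Enrichment depends sigmoidally on concentration, being poor through about 40 mg/L and greater than 85% at 80–120 mg/L. Halving the dose would thus cost well over half the signal. Diversion into polyamines is a possible but unproven explanation.

Expression. Label will be added at an OD600 of approximately 0.6, with induction 30 minutes later and harvest after three hours at 37 °C.

Measurement. Because findings vary among laboratories, the analyst must verify this batch as follows.

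1. Acquire 1H–13C HSQC spectra of the product and the unlabeled stock.
2. Define s as the mean product-to-reference height ratio of natural-abundance methyl peaks, which accounts for differences in concentration and scans.
3. Locate the arginine Cδ–Hδ peaks around 43.5 and 3.1 ppm, allowing about −0.2 ppm in carbon for deuteration. Discard those with reference heights close to noise.
4. Compute the product-to-reference ratio R for each remaining peak.
5. Report the mean of 0.011 × R/s, with 0.011 representing natural 13C abundance. Mark it as an estimate, as deuteration narrows peaks and may exaggerate their heights.

Contingency. Low enrichment, or a move to D2O, another strain, denser cultures or longer induction, will trigger small trials from 40 to 160 mg/L. We will adopt the lowest dose on the plateau of a fitted sigmoid. Evidence for spermidine or ornithine supplements is too thin to justify an untested reduction.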